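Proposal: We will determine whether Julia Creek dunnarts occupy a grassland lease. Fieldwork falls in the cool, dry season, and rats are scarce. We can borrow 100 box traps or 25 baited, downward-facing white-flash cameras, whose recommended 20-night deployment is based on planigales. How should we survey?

Review: Rain closing the clay tracks is the usual worry, but your season makes that unlikely. My concern is a recommendation calibrated on something else, since it preserves the source's rates whether or not they apply. Likewise, an RNA probe that is dim in solution can be bright in a gel, so solution-based corrections misjudge how much has been cut.

Assuming planigale rates could make your dunnarts seem easy to find, and a blank seem decisive.

These cameras can record planigales freely while detecting this dunnart about a tenth as often per night as box traps. Your 500 camera-nights might offer only one chance in four. Set the 100 boxes 50 m apart for seven nights, with peanut butter and bacon, and repeat the session. Because reports are mixed, check both methods on an occupied grid, and judge any blank by the dunnart's own rate.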